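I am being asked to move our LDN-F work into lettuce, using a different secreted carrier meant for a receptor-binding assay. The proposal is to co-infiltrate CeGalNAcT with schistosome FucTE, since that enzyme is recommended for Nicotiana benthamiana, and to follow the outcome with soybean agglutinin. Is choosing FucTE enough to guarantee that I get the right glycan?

The natural first move is to infiltrate, watch the lectin signal disappear and declare success. But I would get that reading whether GalNAc was masked or missing. In N. benthamiana, a hybrid fucosyltransferase can wipe out binding while leaving limited LDN-F and substantial fucosylated terminal GlcNAc. Trusting the lectin could send a similar mixture into my receptor assay.

So no, I have no guarantee. FucTE gives mostly LDN-F on kappa-5 with CeGalNAcT in N. benthamiana, and I am changing both host and carrier. In lettuce it is the sensible first choice, and the side product is a possibility I need to test.

I'll purify carrier made with and without FucTE, label the released glycans with anthranilic acid, and compare negative-ion MALDI-TOF spectra before and after a joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. A sizeable resistant peak 203 Da under LDN-F means I report a mixture or test FucTD the same way. I'll hand the protein over as LDN-F only when that glycan dominates and the lighter peak is absent.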